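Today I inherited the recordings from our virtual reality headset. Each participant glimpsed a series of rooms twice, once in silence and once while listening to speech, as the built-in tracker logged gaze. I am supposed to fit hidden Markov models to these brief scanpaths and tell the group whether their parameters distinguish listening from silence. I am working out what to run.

The headset changes nothing about the fitting, which still starts randomly. One lucky seed could give me significance despite averaging across rooms, and permuting labels on those fits would never tell me.

I will therefore preselect ten seeds and repeat the fitting, cross-validation and testing under each. Because the design is paired, my 2,000 shuffles will randomly swap each participant's two labels. I expect shuffled accuracy near 50%, and will suspect leakage if it is much higher. The group gets all ten results, marked as fragile if they disagree on significance.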